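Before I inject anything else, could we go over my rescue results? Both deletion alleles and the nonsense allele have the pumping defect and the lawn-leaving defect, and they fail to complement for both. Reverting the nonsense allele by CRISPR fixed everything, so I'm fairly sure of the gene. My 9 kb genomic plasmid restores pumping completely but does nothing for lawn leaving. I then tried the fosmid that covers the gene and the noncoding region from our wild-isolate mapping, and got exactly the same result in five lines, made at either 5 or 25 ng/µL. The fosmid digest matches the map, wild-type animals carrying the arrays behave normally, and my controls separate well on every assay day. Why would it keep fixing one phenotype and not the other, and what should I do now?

You have the right gene. Most likely your arrays don't express it where lawn leaving needs it. The reversion excludes a background mutation, and normal behavior in wild-type carriers argues against toxicity.

My first suspect is a distant enhancer, promoter or first exon that even the fosmid lacks. Mapping finds only sequences that differ between strains, so other essential elements can lie much farther away, on either side. Second is a germline or maternal requirement, because repetitive arrays are silenced there. Third is poor expression in the relevant neurons, although ordinary mosaicism should give some rescue across five lines.

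Start by co-injecting overlapping fosmids, which can recombine in the array, at 10 ng/µL each. As a starting guess, cover 25 to 40 kb on each side of the gene. Score both phenotypes in at least three lines, alongside single-fosmid and marker-only controls. If only the combination rescues, it may supply missing elements or simply prevent silencing. Check that disrupting your gene in it abolishes rescue, then trim each end.

Meanwhile, compare the fosmid ends with RNA-seq and chromatin accessibility data, check whether the gene sits in an operon, and test for each isoform by RT-PCR in array-carrying deletion mutants. If one is missing, express its cDNA.

If rescue still fails, widen the span or use complex genomic carrier DNA. Also compare homozygous mutants from heterozygous and homozygous mothers, genotyping after the assay. Normal leaving only in the first group shows maternal rescue, though a negative result leaves the animal's own germline in play. If the evidence points to the germline, insert a single copy by MosSCI or CRISPR, keeping the native 3′ UTR.

If nothing is clear, tag the endogenous gene with GFP, flank it with loxP sites and delete it with neuronal, intestinal and germline Cre drivers. That locates the requirement without your having to guess the regulatory DNA.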